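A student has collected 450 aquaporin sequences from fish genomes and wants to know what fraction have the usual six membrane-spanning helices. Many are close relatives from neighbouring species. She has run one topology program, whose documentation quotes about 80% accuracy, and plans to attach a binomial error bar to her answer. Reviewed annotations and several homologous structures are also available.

Suppose a predictor counts each protein correctly with probability p. For N independent proteins, the fraction correct has variance p(1 − p)/N, giving a standard deviation here of about two points.

Family members, however, inherit their features, including any helix the program misses. If errors have pairwise correlation ρ, the variance becomes

p(1 − p)[1 + (N − 1)ρ]/N.

As N grows, this approaches ρp(1 − p), so adding relatives never averages the weakness away. General benchmarks remove redundancy and hide this effect. Family accuracy can fall tens of points below the advertised figure, even with profiles and a familiar fold.

She must therefore measure accuracy locally, running several predictors on well-characterized aquaporins from each large subfamily. Those accuracies, between 0 and 1, become weights w. Experimental topology gets about 20, enough to outvote them. At each residue,

support(label) = Σw(sources giving that label) / Σw(all sources).

These supports constrain a topology hidden Markov model, whose best path gives the count. For a descriptive fraction, curated annotations also serve.

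Practical evidence comes only from G protein-coupled receptors, where rankings disagree between labs, so she should check the result on known aquaporins withheld from the consensus.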